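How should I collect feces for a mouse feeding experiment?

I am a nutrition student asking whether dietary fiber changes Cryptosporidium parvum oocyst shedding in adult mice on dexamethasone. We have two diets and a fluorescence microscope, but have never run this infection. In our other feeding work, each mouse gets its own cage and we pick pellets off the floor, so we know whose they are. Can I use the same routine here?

I would change the caging. These mice can develop much weaker infections when they live alone. Expect only a little over half to shed detectably, compared with nearly all in fours, and counts several times to tens of times lower. Both diets could yield so many zeros that you miss a real fiber effect.

Keep four marked mice in every cage and randomly assign diets to cages, using one shipment. To identify pellets, put each mouse in a clean beaker for about ten minutes, then return it. Sample everyone repeatedly, because cagemates can differ enormously.

Cagemates are not independent, so multiply your usual sample size by 1 + 3ρ, trying several values of the within-cage correlation ρ. Calculate log(mean count + 1) for each mouse, including those that never shed, and compare diets using cage means.

The housing evidence comes from one laboratory, and the mechanism is unknown. Pilot your control diet in the intended cages first, and don't assume pairs will do. If individual intake measurements force single housing, plan on 55–60% shedding, and check power at 40% with much lower counts.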